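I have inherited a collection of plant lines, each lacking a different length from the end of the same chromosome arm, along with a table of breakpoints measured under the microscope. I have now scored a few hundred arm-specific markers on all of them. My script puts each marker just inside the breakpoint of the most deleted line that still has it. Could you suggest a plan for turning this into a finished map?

Change the script first, because it lets one positive line determine a position. A line that looks terminally deleted may have kept a tiny distal segment, and your rule would drag every marker on that segment toward the centromere.

Start with the full table of scores. Count a violation whenever a marker is present in one line and absent from a supposedly less deleted line. Rearrange the lines to minimize that count, since microscope measurements can misorder nearby breaks or make different ones look identical.

Next, inspect the remaining violations. Assay scattered ones again. A block of markers present in one heavily deleted line but missing from several milder deletions suggests a retained segment. Give the block its own bin and locate it without that line.

Then assign the rest. A marker is proximal to a break only if that line and all less deleted lines carry it, preferably at least two, with one broken close by. It is distal if that line lacks it and the series agrees. Compare the finished bins with an assembly or an independent map.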